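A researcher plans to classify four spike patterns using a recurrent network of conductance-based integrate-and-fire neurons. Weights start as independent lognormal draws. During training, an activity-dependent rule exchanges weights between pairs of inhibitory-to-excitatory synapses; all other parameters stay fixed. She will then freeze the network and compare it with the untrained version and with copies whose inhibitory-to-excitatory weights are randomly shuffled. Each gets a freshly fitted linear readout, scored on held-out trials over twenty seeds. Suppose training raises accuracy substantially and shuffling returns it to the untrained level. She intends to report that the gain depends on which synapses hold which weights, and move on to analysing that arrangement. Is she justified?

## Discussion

I start with what training can change. Exchanging weights only permutes them, so their mean, variance and heavy tail are preserved exactly. The trained network cannot have gained from more total inhibition or a broader weight distribution, and every other parameter is fixed.

Could shuffling cause some special damage that merely happens to cancel the gain? The initial weights were independent draws from one distribution, so a random permutation of them is statistically just another untrained network. Returning to baseline is exactly what I would expect. That makes the shuffle more of a consistency check than independent evidence, but the comparison of trained and untrained networks already isolates placement.

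I also wonder about inhibition per neuron. With, say, a hundred inhibitory inputs whose standard deviation equals their mean, random totals vary by about ten percent between cells. Directed swaps could move those totals much further, altering firing rates and, with conductance-based synapses, effective membrane time constants. The gain might therefore come from giving each cell a suitable amount of inhibition, without any finely tuned pairing of neurons. Yet that is still a matter of which synapses hold which weights. It is one possible result of her next analysis and leaves her stated claim intact.

The remaining risks lie in the scoring. A readout carried over from the trained network would unfairly penalise the shuffled copies, but each gets a fresh fit. Held-out trials address overfitting, and freezing removes ongoing plasticity. Twenty seeds reduce the standard error to under a quarter of the spread between seeds, so a substantial gain is unlikely to reflect a lucky initialisation.

I am confident that she is justified. She can report that, in this network and task, the gain depends on the assignment of weights to inhibitory-to-excitatory synapses, and go on to analyse that arrangement as planned.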